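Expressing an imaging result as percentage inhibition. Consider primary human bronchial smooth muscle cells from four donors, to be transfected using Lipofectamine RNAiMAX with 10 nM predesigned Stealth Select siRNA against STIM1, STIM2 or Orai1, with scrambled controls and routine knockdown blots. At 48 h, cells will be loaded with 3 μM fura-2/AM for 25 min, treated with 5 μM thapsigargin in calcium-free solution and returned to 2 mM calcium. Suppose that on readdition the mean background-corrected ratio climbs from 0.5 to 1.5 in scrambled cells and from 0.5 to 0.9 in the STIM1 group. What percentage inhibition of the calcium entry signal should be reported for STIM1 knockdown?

The starting ratio of 0.5 is present before calcium returns, so the entry signal is the rise above it: 1.0 in scrambled cells and 0.4 after STIM1 knockdown. Although both groups share that baseline, it does not cancel when you divide the peaks, which would give a misleading 40% inhibition.

Differences in dye loading and cell thickness largely cancel in the ratio, and both groups receive the same lipid and thapsigargin. Fura-2's nonlinear response does not cancel exactly, but that matters only if you claim a percentage change in calcium concentration or flux.

The siRNA sequence also differs between groups, so could it be silencing STIM2 or Orai1? It would have to deplete one substantially to explain this loss. That is unlikely with a specificity-screened, chemically modified duplex at 10 nM, since related proteins need not share the nucleotide stretch being targeted. Your knockdown lysates can readily be probed for all three.

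Report 60% inhibition of the calcium entry signal, calculated as 100 × (1 − 0.4/1.0), and define that signal as the baseline-subtracted rise in fura-2 ratio on calcium readdition.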